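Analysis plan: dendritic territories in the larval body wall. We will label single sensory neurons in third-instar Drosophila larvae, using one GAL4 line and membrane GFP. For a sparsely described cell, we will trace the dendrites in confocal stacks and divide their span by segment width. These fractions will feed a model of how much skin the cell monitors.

Repeats from one driver share any distortion it introduces. One adult fly split-GAL4 line shows partial fan-shaped body arbors and reportedly shortens types that look complete elsewhere, so our larval line warrants checking. We will measure any well-described types it labels against the same types in an unrelated line, using the same reporter and several larvae each. A shortfall would mean our target may be underestimated too. Either way, we will seek the target with a second driver. Until its territory is reproduced, we will model partial and full coverage and report only conclusions common to both.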